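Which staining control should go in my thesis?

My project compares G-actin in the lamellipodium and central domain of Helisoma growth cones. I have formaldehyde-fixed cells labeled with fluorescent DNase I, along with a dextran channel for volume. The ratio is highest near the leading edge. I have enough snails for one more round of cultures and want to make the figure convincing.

Most people would preblock the probe with G-actin. However, that suppresses binding to monomers and filament pointed ends alike, so it cannot distinguish them. DNase I also labels mitochondria. Spend your cultures on measuring what remains after soluble actin escapes.

Extract about a dozen living sister cones for 3–5 minutes in osmotically matched 100 mM PIPES (pH 6.9), 1% Triton X-100, 5 mM EGTA, 5 mM MgCl2 and 4% PEG 35,000, plus 10 µM each of phalloidin and taxol. Wash once, fix, and stain with 5 µg/mL DNase I alongside fixed-first cones. Image them identically.

For each region, divide the mean background-subtracted DNase I intensity of extracted cones by that of fixed-first cones. Ignore dextran for this, as it washes out. Put these fractions beside your ratios.

The central fraction will probably be larger, because mitochondria gather there, in which case your figure likely understates peripheral enrichment. That expectation rests on limited Aplysia evidence. If your peripheral fraction is larger, the enrichment could be an artifact.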